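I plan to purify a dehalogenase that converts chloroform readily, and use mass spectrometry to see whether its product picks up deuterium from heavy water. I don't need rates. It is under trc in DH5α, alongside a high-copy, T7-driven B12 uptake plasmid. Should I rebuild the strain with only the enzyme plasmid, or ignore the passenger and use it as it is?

A supposedly idle component can matter when many copies each retain a trace of activity. This plasmid can roughly double cobalt loading and activity without T7 polymerase, probably through background transcription. To mislead you, though, it needs a conclusion that depends on how much working enzyme you have. Yours concerns where a hydrogen atom comes from, and loading more enzyme molecules doesn't change their chemistry.

Use the strain as it is. The trc promoter in DH5α is a good start, capable of beating BL21(DE3) even without a helper, and any boost from your passenger is welcome. Supply 1 µM hydroxocobalamin, induce anoxically overnight at 15 °C, and purify as usual.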